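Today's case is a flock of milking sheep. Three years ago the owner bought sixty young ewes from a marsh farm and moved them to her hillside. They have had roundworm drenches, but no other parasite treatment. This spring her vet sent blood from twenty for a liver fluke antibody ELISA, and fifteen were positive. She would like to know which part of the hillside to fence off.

Before she buys any wire, ask when these ewes could have been infected. Liver flukes can live for years in untreated sheep, and a few are enough to sustain antibodies. The marsh could therefore explain all fifteen positives. Even cattle, which lose most of their flukes, can apparently stay positive for years.

So we need evidence of new infection. Write out where each age group has grazed and what it was given. Ask for the numerical ELISA values, and add coproantigen tests or egg counts. High values in young homebred sheep would point towards the hillside. In the purchased ewes, eggs prove only that flukes are alive. Weak antibodies with scarce eggs suggest old infection in cattle, but that rests on limited observation, and I would not assume it transfers to sheep.

The deciding step is to follow seronegative lambs that graze only the hillside. Bleed them again in late autumn and test their faeces in winter, since antibodies appear first. If they seroconvert, consider fencing. If they stay negative, risk was low that season, and she should recheck after a wet year.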